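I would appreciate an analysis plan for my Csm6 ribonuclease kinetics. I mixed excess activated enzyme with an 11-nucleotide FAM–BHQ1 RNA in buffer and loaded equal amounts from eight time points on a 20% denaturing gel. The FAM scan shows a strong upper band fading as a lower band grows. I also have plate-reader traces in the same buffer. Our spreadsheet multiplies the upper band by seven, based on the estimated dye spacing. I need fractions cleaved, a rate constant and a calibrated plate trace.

Replacing that seven with a measured value matters most. During denaturing PAGE, BHQ1 can stop doing most of its job, so intact probe can be more than half as bright as equimolar product. Dye spacing cannot predict this. If your real brightness ratio were 1.7, a half-cleaved sample would come out near 20% in your spreadsheet, compared with 63% with no correction.

1. Confirm the intact band's position with no-enzyme and inactive-enzyme lanes. Its strength alone does not mean the probe is faulty, and you can test quenching separately in solution.

2. Using a scan taken before staining, integrate product, P, and substrate, S, and subtract background.

3. If the time course is first order, fit both series together with a single rate constant k:

   P(t) = Pmax × (1 − exp(−kt))

   S(t) = C + (S0 − C) × exp(−kt)

   Pmax is the product plateau, S0 is the initial substrate signal and C is the substrate plateau.

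4. Calculate f = Pmax/(S0 − C). This compares the signal gained with the signal lost by the same molecules. For complete cleavage, it reduces to Pmax/S0.

5. Report each lane's fraction cleaved as P/(P + f × S).

6. Plot P + f × S against time, expecting a flat line. An upward drift means f is too small. A downward drift means it is too large or RNA is going missing.

7. Subtract the inactive-enzyme signal from the plate trace, then scale the result to equal the gel fraction at a shared time. The plateau need not represent complete cleavage. The plate and gel rates should be comparable.

The loss of quenching is probably due to chemical modification of BHQ1, although that is an inference and its extent across probes is poorly known. Remeasure f whenever you change the probe or gel conditions, and do not use it to describe quenching in the wells.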